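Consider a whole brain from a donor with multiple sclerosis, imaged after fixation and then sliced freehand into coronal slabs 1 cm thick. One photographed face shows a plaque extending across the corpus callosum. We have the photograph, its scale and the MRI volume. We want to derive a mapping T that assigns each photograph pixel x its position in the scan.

Ordinarily T describes one smooth surface, which cannot jump at the fissure. Suppose the hemispheres slide forward by a and b as the fissure opens. A cut at depth z then samples MRI depths z − a and z − b.

Each hemisphere therefore needs its own 3D mask and registration. Since tissue also bends, finish each by jointly optimizing sparse in-plane and depth displacements, accommodating at least 7 mm. Continuity through the plaque suggests T = wT_left + (1 − w)T_right, with w falling smoothly from one to zero across the midline. Sliding is inferred, so verify with independent landmarks.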